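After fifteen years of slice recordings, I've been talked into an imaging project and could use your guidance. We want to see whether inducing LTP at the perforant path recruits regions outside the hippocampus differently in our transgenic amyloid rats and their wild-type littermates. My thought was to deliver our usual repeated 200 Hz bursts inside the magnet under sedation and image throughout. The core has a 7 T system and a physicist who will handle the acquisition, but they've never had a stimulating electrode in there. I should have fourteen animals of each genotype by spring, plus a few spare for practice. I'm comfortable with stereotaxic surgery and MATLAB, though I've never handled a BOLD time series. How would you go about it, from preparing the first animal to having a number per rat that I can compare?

I'd image responses to mild test trains before and after induction, and establish the protocol on the bench first. Your 200 Hz bursts can provoke afterdischarges in vivo, and amyloid rats may be more susceptible, so seizures could masquerade as extra recruitment. Pilot both genotypes with dentate recordings, ideally recording in the magnet too.

Implant carbon fibre or fine platinum-iridium electrodes with plastic screws, checking artefacts in agar first, and allow a week's recovery. Use subcutaneous medetomidine, typically 0.05 mg/kg then 0.1 mg/kg/h, monitoring breathing and temperature. Set each rat's current near half its maximal population spike.

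Ask for gradient-echo EPI with a 2 s TR, roughly 0.4 mm in-plane resolution and scanner-triggered stimulation. Record five minutes of rest, ten test trains (try 5 to 10 Hz for 4 s, once a minute), then induction, repeating the tests 30 to 60 minutes later. Verify potentiation electrically. If afterdischarges occur, use shorter, more widely spaced bursts.

In SPM, realign, register to a rat atlas and extract predefined regions. Inspect unfiltered traces first, because filtering hides the prolonged shifts that suggest seizures. Classify each rat by whether its hippocampal response to the first induction train recovers promptly or stays elevated, since identical bursts can produce either, and later responses can differ too. Your number is the post-minus-pre change in percent response in one primary target, say medial prefrontal cortex. Classify and compare blind to genotype, reporting afterdischarge incidence separately. The class difference may not last until your tests, so if both classes appear, check by also comparing genotypes within each, which could leave about seven per group.

If recording in the magnet proves impractical, induce on the bench between two scans.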